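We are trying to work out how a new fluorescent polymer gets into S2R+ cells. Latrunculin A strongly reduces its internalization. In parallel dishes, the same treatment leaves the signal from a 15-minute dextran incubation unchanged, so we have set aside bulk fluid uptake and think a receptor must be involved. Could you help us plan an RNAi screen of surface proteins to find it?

Your case for a receptor rests on a dextran incubation lasting 15 minutes. S2R+ cells eject around 40% of stored dextran in five, and Latrunculin A restrains ejection, disguising a drop in entry of over 50%. Your polymer could simply enter with fluid and be retained better. Before ordering RNAi reagents, compare both probes in one-minute pulses, with and without drug. Separately, preload untreated cells and track each probe's loss in drug or vehicle over five minutes. If dextran entry falls too, bulk uptake remains a candidate and the screen is premature.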